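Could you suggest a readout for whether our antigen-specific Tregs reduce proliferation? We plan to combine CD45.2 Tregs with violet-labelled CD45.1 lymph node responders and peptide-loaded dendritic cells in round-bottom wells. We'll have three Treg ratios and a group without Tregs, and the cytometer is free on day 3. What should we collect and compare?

Unlabelled Tregs could be confused with extensively divided responders, but your CD45 markers dispose of that concern.

I'd next ask whether a count could reflect relocation, since a partial view misleads when groups distribute things differently. Surface staining for the fat transporter CD36 can rank macrophage uptake backwards, possibly because some transporter is hidden inside. In mice, Tregs appear to detain divided responders in the draining node while control cells emigrate, so one harvest can make a suppressed response look larger and more divided. That is why animal experiments need successive days and multiple tissues.

Your cells are in wells, though, and have nowhere to go. Harvest whole wells once, on day 3, add counting beads, and gate live CD45.1 responders. Compare counts and dye profiles with the Treg-free group, and read fewer divisions as suppression in the ordinary way.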